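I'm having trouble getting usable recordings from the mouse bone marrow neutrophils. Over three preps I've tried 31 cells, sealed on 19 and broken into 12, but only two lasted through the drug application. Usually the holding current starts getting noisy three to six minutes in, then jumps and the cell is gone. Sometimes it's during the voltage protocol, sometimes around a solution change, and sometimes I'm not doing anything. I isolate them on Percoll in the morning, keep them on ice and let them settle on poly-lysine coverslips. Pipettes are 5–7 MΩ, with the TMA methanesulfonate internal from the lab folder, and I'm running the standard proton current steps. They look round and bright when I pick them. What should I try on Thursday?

My best bet is that the seal is failing under the long depolarizations and the neutrophil's own movement, helped along by activation on poly-lysine. Losses at rest argue against perfusion alone. On Thursday I'd change the surface and soften the protocol, with freshly checked solutions.

Plate small batches on clean, uncoated glass for five to ten minutes, and replace the coverslip every 20 to 30 minutes. After break-in, lift the cell just clear of the bottom, which stops it crawling off the tip and also protects against pipette drift. Use fire-polished pipettes of about 8 to 10 MΩ, insist on seals above 5 GΩ and release all suction once you're in. Work at room temperature, ideally within four or five hours of isolation.

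Before starting, measure the osmolarity and pH of both solutions, since a mismatch is the next suspect and fits your timing well. Aim for about 300 mOsm outside and 10 lower inside. Filter the internal, make sure it contains at least 1 mM EGTA, and keep 1 to 2 mM each of calcium and magnesium in the bath to help the seal.

To separate the causes, hold the first two or three cells at −60 mV for ten minutes with no steps or flow. Swelling or blebbing points to the solutions, while spreading or pulling away from the tip points to activation or drift. If they survive, add flow at about 0.5 to 1 mL/min, then pulses, and see which hurts. For the drug, use one 1 to 2 s step to +40 or +60 mV every 15 to 20 s, and apply it as soon as the baseline is steady. If even that hurts, see whether they last longer with 2 s ramps, which spend less time strongly depolarized. Subtract a leak line fitted below threshold in each sweep, and bear in mind that slowed gating can look like block on a ramp.

If they still die at rest, switch to perforated patch with amphotericin B at about 200 µg/mL, front-filling the tip with clean solution. It often lasts much longer in neutrophils, though you'll need an ammonium gradient to control internal pH.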